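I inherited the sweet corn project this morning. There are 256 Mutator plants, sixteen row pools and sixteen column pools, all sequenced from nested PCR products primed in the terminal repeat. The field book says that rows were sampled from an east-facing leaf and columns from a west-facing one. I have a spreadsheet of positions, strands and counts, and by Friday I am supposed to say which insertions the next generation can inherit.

What would convince me that an insertion is germinal? Seeing both junctions would be pleasant, but each has a different flank and possibly a different repeat variant, and dozens of PCR cycles magnify small handicaps. I could lose something like a quarter of the real sites by insisting on it. That fraction depends on protocol, so I will measure ours. Nor can I define a heterozygous read count, because amplification differences swamp gene dosage.

I can, though, compare an insertion with itself. A poor amplifier should be poor in both its pools, and the east and west leaves give me separate lineages. Had one leaf supplied both, a sector could fool me.

So I will move reverse-strand starts eight bases left, add the strands, and keep one-sided positions. After equalizing pool totals, I will set a floor just above the stray counts in unrelated pools. Whatever clears it in a single row and a single column goes on my list, even with lopsided counts.

My row-versus-column plot should show a correlation. I will look harder wherever pools rich in single-axis sites cross, and request progeny tests that include my least impressive calls.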